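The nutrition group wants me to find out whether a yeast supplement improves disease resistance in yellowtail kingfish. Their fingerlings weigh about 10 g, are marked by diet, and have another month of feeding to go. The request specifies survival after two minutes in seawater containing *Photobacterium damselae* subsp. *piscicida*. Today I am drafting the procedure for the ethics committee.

Ordinarily I would titrate the bath on undamaged fish, but even 10⁷ CFU/mL would probably kill too few, too inconsistently, to compare diets. Entry through skin seems to be the obstacle. I will request a 1–2 mm tail cut under anesthesia before immersion, which should make deaths track concentration. Since evidence is sparse, I will pilot cut and intact fish at 10⁴–10⁷ CFU/mL, aiming for 60–80% control mortality. Both diets can share each tank, as spread to uninjured fish is rare, with cut, sterile-bath fish monitoring transmission. Any benefit to the skin barrier could go undetected.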